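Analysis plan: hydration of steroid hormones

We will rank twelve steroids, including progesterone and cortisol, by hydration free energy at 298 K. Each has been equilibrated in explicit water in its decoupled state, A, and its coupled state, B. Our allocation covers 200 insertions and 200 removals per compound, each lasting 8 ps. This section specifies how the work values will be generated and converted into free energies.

The natural first choice is linear soft-core coupling, but within 8 ps water leaves a growing steroid late and irreversibly. We will therefore keep the soft cores and add enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], where β = 1/kT.

Each steroid's end-state runs will supply means μ and standard deviations σ of ΔU = U_B − U_A, evaluated as in the switches and checked for domination by singular overlaps. We will set E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10. Because s is negative, configurations that trail the moving target feel stronger coupling and clear their cavities sooner.

We will ramp λ linearly both ways, count the offset's change in the work, and report the A-to-B Bennett acceptance ratio estimate plus E(1).

Support for this approach rests on a single force field, so pilots will tune α and compare dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with linear coupling. Steroids whose forward and negated backward work distributions scarcely overlap will receive longer switches.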